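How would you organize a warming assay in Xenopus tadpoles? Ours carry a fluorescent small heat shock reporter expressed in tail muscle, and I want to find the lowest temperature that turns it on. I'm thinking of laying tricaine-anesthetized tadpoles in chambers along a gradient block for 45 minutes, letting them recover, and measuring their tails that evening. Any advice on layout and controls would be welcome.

Your tadpoles would be anesthetized at the very time the muscle reporter is supposed to switch on. In zebrafish embryos, routine tricaine during an hour of mild heat abolishes hspb11:GFP induction, probably by stopping the muscle activity through which the heat acts. That may or may not extend to your frog reporter, but it could leave you with a falsely high threshold or no response at all.

Let the chamber walls keep each tadpole at its temperature, and warm the animals awake. Include an unwarmed chamber, and anesthetize every group alike just before measuring.

If you need sedation on the block, first choose a temperature that you expect to work. Run warmed and unwarmed groups with and without your usual buffered tricaine, using 20–30 animals each. Wash all four after warming, and image them identically after the same delay. Compare warmed with unwarmed within each drug condition. No induction in either means that the stimulus or readout needs fixing, and equal induction means that tricaine is acceptable at that setting. If only awake tadpoles respond, run the whole gradient awake.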